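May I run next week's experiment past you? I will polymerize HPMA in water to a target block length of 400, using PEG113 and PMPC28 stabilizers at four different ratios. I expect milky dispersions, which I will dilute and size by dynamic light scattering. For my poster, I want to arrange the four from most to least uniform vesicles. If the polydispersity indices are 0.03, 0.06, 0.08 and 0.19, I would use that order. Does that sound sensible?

You are changing the stabilizer ratio, which can change particle shape, and nothing in your plan identifies shape. Among pure PEG113/PMPC28 vesicles, the polydispersity index does separate relatively narrow batches from broad ones. But a mixture of spheres and vesicles can score as low as uniform vesicles, so your 0.03 has not earned first place yet.

Keep light scattering as the initial screen, at 0.1% w/w in deionized water. Then image all four by transmission electron microscopy, covering several fields each, and flag any mixtures.

Next, collect small-angle X-ray scattering patterns, starting at 1.0% w/w. Expect several fringes from a narrow batch. Fit a vesicle model and express the standard deviation of the mid-membrane radius as a percentage of the mean. As a guide, 15% is relatively narrow and 30% is broad.

On the poster, order the pure vesicle batches by that percentage, and show any mixed batch separately with its micrograph.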